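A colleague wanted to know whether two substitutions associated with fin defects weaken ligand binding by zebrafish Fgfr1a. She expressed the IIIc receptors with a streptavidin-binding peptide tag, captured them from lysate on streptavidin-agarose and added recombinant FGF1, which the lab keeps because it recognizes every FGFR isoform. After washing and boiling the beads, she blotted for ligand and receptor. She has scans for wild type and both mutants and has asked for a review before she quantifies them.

These scans cannot yet answer her question, because FGF1 can bind strongly to streptavidin-agarose itself. Boiling releases that ligand along with whatever the receptor held, so mutants look more like wild type than they are. If background equals the specific wild-type signal, a dead receptor appears half active. Adding a blank afterward may not rescue the experiment, since subtraction is unreliable when background dominates.

She should repeat it with FGF2. Although FGF2 is more basic, charge is a poor guide to sticking on this resin.

1. Lyse about two million cells per sample in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40 with protease inhibitors. Sonicate briefly and clarify.
2. Capture the receptor on equilibrated resin for one hour at 4°C, then wash with lysis buffer and PBS.
3. Add 5 µg FGF2 to each sample and to an equal volume of empty resin. Incubate for one hour at 4°C. No added heparin is needed.
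4. Wash all tubes with lysis buffer containing 0.3% Nonidet P-40, then PBS.
5. Elute in Laemmli buffer and blot for FGF2 and receptor.
6. Confirm that empty resin holds far less ligand than wild-type beads, adjusting resin volume and wash number if necessary.
7. Subtract the empty-resin signal from each ligand signal, divide by captured receptor and compare with wild type.

If a mutant looks normal, she should lower the dose before claiming equal affinity. In 500 µL, 5 µg is roughly 600 nM, which could saturate even a weakened receptor.

The evidence for these conditions is limited, and the FGF1 background, reported on Thermo resin, may differ with other supports, blocking or lower doses. Incubating each ligand with her own empty beads will show how they behave, while the wild-type sample will show whether the procedure suits the fish receptor.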